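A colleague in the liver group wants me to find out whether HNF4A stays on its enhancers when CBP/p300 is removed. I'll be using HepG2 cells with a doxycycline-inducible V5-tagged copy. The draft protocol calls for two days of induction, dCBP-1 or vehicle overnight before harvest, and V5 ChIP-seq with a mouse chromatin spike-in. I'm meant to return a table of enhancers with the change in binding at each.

A ChIP peak arises from tagged molecules crosslinked at a site, so its height can reflect both how many molecules the cell holds and how readily they bind there. The mouse chromatin handles recovery and sequencing depth. It does nothing about the HNF4A supply.

Can I take that supply as fixed? In 4D6 thymic cells, 24 hours of dCBP-1 slightly boosts inducible Gal4DBD-CTT, a fusion that binds CBP/p300. I can't presume the same of HNF4A in liver cells, nor presume that it holds steady. If it rose, it might conceal weaker binding, though that part is conjecture.

I'll start with a pilot of three cultures per arm, at equal doxycycline and on the real timetable. I'll quantify V5 by western in total SDS lysates and nuclear fractions, and confirm that CBP/p300 is gone. The total lysates will tell me whether any shift is a true change in amount. If the arms agree, the draft stands. Otherwise I'll titrate doxycycline in the degrader arm until V5 equals the vehicle level, and build the table from those cultures.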